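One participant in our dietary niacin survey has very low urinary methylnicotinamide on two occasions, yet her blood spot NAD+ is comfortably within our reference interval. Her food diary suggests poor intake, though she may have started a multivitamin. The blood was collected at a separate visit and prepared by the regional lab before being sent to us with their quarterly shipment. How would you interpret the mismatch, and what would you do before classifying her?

First ask the regional lab whether "prepared" means eluted in water and stored until shipment. NAD+ falls on cards but can double in water eluates, even at −20 °C, probably because surviving enzymes make it from related metabolites. The size of the rise in deficient people is uncertain, so such a result cannot exclude deficiency or be corrected afterwards.

Otherwise, her intake may be low with blood NAD+ preserved. Urinary methylnicotinamide falls early as the body conserves niacin, whereas NAD+ can hold up, partly through synthesis from tryptophan. The other strong possibility is that she started the multivitamin between the urine and blood collections.

Ask her for the product, dose and start date, and compare that with the sampling dates. Recalculate her intake as niacin equivalents, counting 60 mg of tryptophan as 1 mg. Check urine dilution or collection completeness, and measure the 2-pyridone metabolite in any remaining urine. If both metabolites are low, poor intake is more convincing.

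Also confirm sample identity, spot volume, card type and storage, since your interval only applies to comparably prepared spots. An overloaded spot or high haematocrit could raise NAD+.

If it was a stored water eluate, or doubt remains, collect a 24-hour urine and blood together. Extract promptly, preferably from guanidinium-coated cards, and analyse immediately or add two volumes of acetonitrile before freezing to inactivate enzymes. Methylnicotinamide below about 5.8 µmol/day is conventionally deficient, and 5.8 to 17.5 is low, although supplementation could now mask her earlier status.

Meanwhile, record her as having low urinary excretion with blood NAD+ unconfirmed, and run your analysis with and without her. Dermatitis, diarrhoea or confusion would warrant prompt clinical review.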